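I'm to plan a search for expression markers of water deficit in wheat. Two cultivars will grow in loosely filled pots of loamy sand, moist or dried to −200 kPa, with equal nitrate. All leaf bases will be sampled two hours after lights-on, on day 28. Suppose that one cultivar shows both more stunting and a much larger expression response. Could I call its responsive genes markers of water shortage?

Daily rhythms in expression are the standard objection, but sampling everything at one hour deals with those.

What bothers me more is that I'd be naming the response after the variable I meant to change. An organism responds to everything that a manipulation does to its surroundings. If two things shift in step, the readout contains both, and measuring thousands of genes won't label which is which.

What else shifts in these pots? The soil gets stronger as it dries, and obstructed roots hold back leaves, probably by signalling to them. So sampling far from the roots is no escape. My more responsive cultivar might simply be more sensitive to obstruction, and I'd be publishing markers of that under the wrong name. I can't tell in advance which genes would be involved.

The sizes make this plausible. Loamy sand, however loosely I fill the pots, may harden on drying, and a rise from 0.3 to about 1 MPa is realistic. Wheat loses leaf length and tillers at 0.75 MPa with all the water it needs. As planned, I could claim only markers of moderate soil drying, with water shortage unproven.

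To go further, I'll record penetrometer resistance and add both cultivars in sand columns fed from a nutrient water table 30 cm down. Half will carry 17 kg on a 14 cm disc, and half a foam dummy. I'll sample them identically, and strike any gene that responds similarly to loading from my list of water-specific candidates.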